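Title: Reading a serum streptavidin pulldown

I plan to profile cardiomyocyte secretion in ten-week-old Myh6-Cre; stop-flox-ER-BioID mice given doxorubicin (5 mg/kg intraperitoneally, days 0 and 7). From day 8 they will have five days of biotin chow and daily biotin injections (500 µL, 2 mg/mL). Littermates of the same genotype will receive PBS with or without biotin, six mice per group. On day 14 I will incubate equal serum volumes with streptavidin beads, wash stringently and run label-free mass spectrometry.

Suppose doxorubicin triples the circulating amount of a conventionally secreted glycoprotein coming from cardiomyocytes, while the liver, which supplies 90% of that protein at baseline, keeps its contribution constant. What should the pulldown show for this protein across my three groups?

Let's start with 100 units of this protein in baseline serum, 90 from liver and, we'll assume, 10 from cardiomyocytes. After doxorubicin we have 90 plus 30, so total serum protein rises only 1.2-fold. But the ligase sits in the ER of Cre-expressing cells, so liver copies go untagged and should wash off the beads. We are comparing the tagged portions of 10 and 30.

Could free biotin crowd those copies off the beads? Each injection delivers 1 mg, about 4 µmol, far above typical bead capacity. However, excess biotin is largely excreted within hours, and dosing ends a day or two before we bleed. Even allowing roughly 1 µM to remain, 200 µL of serum would carry 0.2 nmol, against roughly a few nanomoles of sites per milligram of high-capacity beads. That gap also costs us some tagged protein, but with similar clearance both groups lose the same fraction.

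We might also wonder whether Cre and the ligase alter the heart. Myh6-Cre can cause cardiomyopathy, but mainly in mice months older than ours, and all three groups share the genotype. Altered drug sensitivity could affect how well the response generalises to ordinary mice. Here, though, the tripling is given, so distorting our ratio would require a substantial treatment-dependent change in tagging efficiency, which we have no particular reason to expect.

So we should see only background in PBS mice without biotin, perhaps with a trace of labelling from ordinary dietary biotin, clear enrichment in PBS mice with biotin, and about three times that signal in doxorubicin mice with biotin. After background subtraction, that is roughly 0, 1 and 3, or a log2 treatment effect near 1.6. The liver's constant contribution does not dilute it to 1.2-fold.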